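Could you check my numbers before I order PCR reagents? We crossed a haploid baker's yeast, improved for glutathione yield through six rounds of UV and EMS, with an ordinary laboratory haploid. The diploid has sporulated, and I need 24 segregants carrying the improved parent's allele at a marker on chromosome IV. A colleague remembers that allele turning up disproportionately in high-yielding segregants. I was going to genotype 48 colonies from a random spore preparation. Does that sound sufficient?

Treat those 48 as the start of a pilot. Six rounds of mutagenesis may have left rearrangements or harmful mutations near your marker. If spores carrying them die, the allele will be scarce however randomly you pick. Your colleague's recollection does not settle this, because an allele can be enriched in high yielders while remaining uncommon overall.

First, genotype 50–100 confirmed haploid segregants without looking at yield. Give slow colonies time to appear, and take every colony on the plates you use. Calculate the fraction with your allele, p, and its binomial confidence interval.

Next, choose the smallest total n for which np − 1.645√(np(1−p)) ≥ 23.5. This gives about 95% assurance of 24 carriers. If p were 0.30, for example, you would need 80 on average and 104 for assurance. Order reagents using the lower confidence limit of p, and divide by your purification success rate to get the number of colonies to pick.

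Keep spare spores, and check the final fraction against the estimate. Your cross may prove to be 1:1, but only its own counts can establish that.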